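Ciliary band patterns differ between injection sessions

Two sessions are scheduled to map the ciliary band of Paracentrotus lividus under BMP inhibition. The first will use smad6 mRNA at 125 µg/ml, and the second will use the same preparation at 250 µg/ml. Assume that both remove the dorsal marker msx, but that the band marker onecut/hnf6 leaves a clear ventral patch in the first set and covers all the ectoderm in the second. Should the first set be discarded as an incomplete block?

Keep the first set. In Paracentrotus lividus, dorsal spread with a clear ventral patch is the BMP knockdown pattern, and smad6 mRNA produces it below about 180 µg/ml. Above about 220 µg/ml, the same mRNA also suppresses genes controlled by Nodal, the signal that excludes the band from the ventral side. The resulting all-over stain resembles Nodal knockdown. Choosing the more dramatic set would therefore exaggerate what BMP does.

Confirm the diagnosis as follows.

1. Recalculate the final concentration in each injection solution from the dilution records. A twofold difference is enough to cross from one range to the other.
2. At each dose, raise injected embryos beside uninjected siblings. Repeat the injections if no early samples are available.
3. Fix a sample soon after swimming blastula for chordin, a ventral gene directly activated by Nodal. This is the deciding stain. The shared loss of msx cannot separate the sessions, because it follows inhibition of either pathway.
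4. Fix further samples at mesenchyme blastula or later for msx and at gastrula for onecut/hnf6.
5. Perform in situ hybridization on all groups in parallel. Adjust the sampling time if the siblings lack a distinct expression domain.

Act on each batch according to its stains. Where chordin matches the siblings and msx is missing, interpret the embryos as BMP-inhibited. Where chordin is faint, selectivity has been lost, and where it is undetectable, expect onecut/hnf6 on the ventral side too. Replace such batches by injecting less mRNA or a morpholino against the BMP receptor Alk3/6, which leaves the ventral ectoderm intact. Where both chordin and msx look normal, inspect the mRNA or increase its concentration, and stain again.

Do not compromise on 200 µg/ml, since there is no dependable prediction between the two ranges. Standardize on 125 µg/ml once it shows intact chordin without msx, and leave the 250 µg/ml embryos out of the BMP map.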